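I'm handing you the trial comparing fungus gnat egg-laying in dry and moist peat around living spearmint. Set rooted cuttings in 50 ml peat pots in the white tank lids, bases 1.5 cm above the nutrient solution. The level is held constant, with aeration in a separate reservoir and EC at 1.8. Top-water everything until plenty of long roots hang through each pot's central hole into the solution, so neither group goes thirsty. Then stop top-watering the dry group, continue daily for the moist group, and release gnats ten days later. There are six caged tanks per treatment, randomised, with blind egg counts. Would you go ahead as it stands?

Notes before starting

I need the gnats to meet similar plants standing in different peat. Thirst could change the mint's volatiles, but long roots in solution should cover that. Daily watering could leach the moist pots, though both groups feed mainly from the same strength of solution, so I doubt nutrition will diverge much. Damp peat will also grow more algae and fungi, which I count as part of why moisture attracts gnats.

Will stopping the watering actually dry the peat, though? Ten days sounds ample for 50 ml, and with aeration elsewhere there are no bursting bubbles to spray the bases. The pots clear the liquid by 1.5 cm. But by then that gap will be bridged by plenty of roots, all crowded through one hole. Wet roots lying together form narrow channels, and water can easily climb 1.5 cm in spaces a fraction of a millimetre wide. At the top it meets peat that is already damp and ready to draw it in. Because the level is held constant, the supply never retreats, and the humid air beneath the lid slows drying further.

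So I may be growing a wick into every dry pot. I can't tell whether it would keep pace with evaporation at the surface, where the females lay, but these pots are very shallow. If it does, I would be comparing rinsed damp peat with bottom-fed damp peat that is accumulating fertiliser salts. Similar counts would look like indifference to moisture, and different counts could reflect salt. Six randomised tanks and blind counting would rescue neither reading.

I think wicking is more likely than not to erode the contrast, so I won't run it unchanged. Once the roots are long enough, I'll lower the solution in both treatments to about 5 cm below the pots, keeping the root ends submerged. Then I'll measure surface peat water content in both groups before day ten, and release the gnats only when the dry group is clearly dry.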